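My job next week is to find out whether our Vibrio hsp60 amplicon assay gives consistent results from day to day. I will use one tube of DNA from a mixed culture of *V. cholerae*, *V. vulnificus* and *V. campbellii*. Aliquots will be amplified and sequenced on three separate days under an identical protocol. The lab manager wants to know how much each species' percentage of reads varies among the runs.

That species list makes me pause. In cultured mixtures, this assay gives *V. cholerae* and *V. vulnificus* more than their share of reads, a little over double when each is a tenth of the cells. If I had to state the culture's cellular composition, I would need mixtures of counted cells taken through our extraction and PCR.

But I am being asked about variation in reads, using the same DNA and the same protocol. Whatever causes the systematic distortion, all three runs share it. Differences among them will reflect the day-to-day variability that the manager wants measured, and I can measure that without knowing the true cell shares.

I'll process all runs with identical references and filters, divide each species' reads by the run's total Vibrio reads, and tabulate the three percentages with their mean and range. Close agreement will show that the assay is reproducible, though it won't show that the percentages match cell numbers.

I'll go ahead with the uncorrected values and label them as read shares.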